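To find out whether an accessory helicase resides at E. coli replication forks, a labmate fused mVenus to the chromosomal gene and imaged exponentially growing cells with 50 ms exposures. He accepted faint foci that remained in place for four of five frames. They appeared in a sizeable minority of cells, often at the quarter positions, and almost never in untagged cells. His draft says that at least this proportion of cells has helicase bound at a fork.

The draft risks counting free fluorophore as bound helicase, so its percentage is no lower bound. Venus by itself can give equally steady, similarly placed foci in roughly 30% of cells while untagged cells remain under 1%. Not every laboratory sees this, so he should test it here.

He should delete the helicase sequence from the fusion, keep the expression signals, and repeat the scoring across independent cultures. Fork binding requires exceeding both that strain and non-replicating fusion cells. Failing that, he should report binding as undetected, at a limit established with replisome subunits of known stoichiometry.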